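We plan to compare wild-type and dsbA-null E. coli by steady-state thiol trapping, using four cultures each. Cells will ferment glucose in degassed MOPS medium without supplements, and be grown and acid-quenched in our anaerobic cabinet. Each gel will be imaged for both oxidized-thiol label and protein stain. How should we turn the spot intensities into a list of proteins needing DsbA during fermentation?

Unequal protein abundance is the obvious concern, but your stain lets you correct for it spot by spot.

A knockout scored by its final outcome can also mislead if something covers for it. In worms, a faulty fertilization pouch can seem normal until the animal is held still, possibly because crawling helps empty it. For DsbA, the cover is oxidation in aerated cultures, which supplies some substrates with disulfides and hides their dependence. That requires oxygen, though, and your cells grow and are quenched without it.

Go ahead with the standard analysis. Normalize label and stain to abundant cytoplasmic proteins such as EF-Tu and GroEL, calculate label per protein for each spot, and divide wild type by mutant. List reproducible differences of at least 1.5-fold, then check those candidates for envelope localization and conserved cysteine pairs.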